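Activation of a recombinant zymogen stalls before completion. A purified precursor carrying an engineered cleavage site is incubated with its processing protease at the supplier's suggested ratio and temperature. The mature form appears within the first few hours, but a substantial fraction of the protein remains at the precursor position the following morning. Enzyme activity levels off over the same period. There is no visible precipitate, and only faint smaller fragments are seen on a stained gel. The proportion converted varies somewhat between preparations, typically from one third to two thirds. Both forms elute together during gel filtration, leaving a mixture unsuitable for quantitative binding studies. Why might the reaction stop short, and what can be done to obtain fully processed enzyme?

Most likely, part of the precursor is misfolded so that its cleavage site is inaccessible. A plateau that varies between preparations fits this, although the processing protease may also be dying during the incubation.

To distinguish these, add fresh protease to one portion of the stalled reaction and fresh precursor to another. Follow both for a few hours by reducing gel and activity, and run the starting material on a nonreducing gel.

- If the old precursor resists fresh protease while new precursor is cleaved, suspect misfolding, especially if there are disulfide-linked oligomers or multiple monomer bands. Isolate the monomer before activation, then try cooler expression, an earlier harvest or removal of an unpaired cysteine. For refolded protein, revisit the redox conditions.
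- If fresh protease restarts conversion, the first dose was inactivated or inhibited, possibly by the enzyme it released. Try three to five times as much in staggered doses at a lower temperature. Desalt first, since imidazole, high salt and residual inhibitors can suppress cleavage, and supply any required calcium.
- If the resistant material seems properly folded, check its intact mass or N terminus. Clipping during expression can destroy the site with little change in mobility, and nearby glycosylation can mask it. Harvest earlier or redesign the junction, placing any spacer upstream of the site to preserve the mature N terminus.

The quickest route to fully processed enzyme is often to purify the fraction that does activate. Use an immobilized reversible inhibitor, such as benzamidine for a trypsin-like enzyme, or a shallow ion exchange gradient. If cleavage releases a tag, passing the mixture back over that resin removes tagged precursor. Persistent poor conversion would justify changing the cleavage site or expression host. If your site replaced the propeptide of a secreted trypsin-family zymogen, first compare a version with trypsinogen's acidic propeptide segment (DDDDK) just upstream of the site, which may give more activatable precursor.

Stop the reaction at the plateau to limit degradation, and remove the processing protease. Before measuring binding, titrate the active sites, because even a clean mature band can contain inactive protein.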